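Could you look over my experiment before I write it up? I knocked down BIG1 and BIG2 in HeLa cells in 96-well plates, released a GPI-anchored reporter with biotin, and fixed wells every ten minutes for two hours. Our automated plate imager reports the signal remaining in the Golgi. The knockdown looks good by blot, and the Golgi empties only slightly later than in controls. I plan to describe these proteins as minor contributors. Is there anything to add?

Hold that conclusion. Without BIG1/2, microtubule-dependent tubules can drain apparently unsorted cargo, so your readout may hide much of the defect.

Repeat the plate with and without 10 µM nocodazole, added four hours before biotin and maintained. Measure all the scattered stacks and confirm that controls still export. Fit each decline from its peak and divide the knockdown time constant by the control's. A larger ratio in nocodazole suggests a bypass, though it cannot quantify normal traffic.

Also film cells without nocodazole, looking for excess tubules shared by two normally separated cargoes.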